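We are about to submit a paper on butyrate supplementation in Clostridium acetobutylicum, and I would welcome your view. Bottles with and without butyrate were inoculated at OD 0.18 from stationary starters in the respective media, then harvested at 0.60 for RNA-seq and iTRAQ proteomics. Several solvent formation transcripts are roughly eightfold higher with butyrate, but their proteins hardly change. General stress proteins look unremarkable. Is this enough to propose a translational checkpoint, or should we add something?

Hold that claim until you have examined the unsupplemented starter. This organism makes butyrate itself and normally turns on solvent formation as acids accumulate. Your control may therefore have arrived loaded with the very enzymes you meant to induce. It could even carry more than the supplemented starter, if that one responded early and then eased off. Using the respective media does not prevent this, and ordinary stress protein levels do not exclude it.

Begin with the share of biomass that came from the starter: f = 0.18/0.60 = 0.3. You have only 1.7 doublings, ample time to replace mRNA but too little to dilute stable protein.

Next, work out the protein ratio expected with no checkpoint, [fT + (1 − f)r] / [fC + (1 − f)]. The mRNA ratio r is treated as constant, while T and C are the supplemented and control starter levels, scaled to controls in steady growth. Purely for illustration, T = 4 and C = 16 turn your eightfold induction into a protein ratio of about 1.2.

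Then do the experiment that matters most, which is to quantify these enzymes in each starter and in that steady reference. Do not pool the starters or assume they are equal. Existing stationary-phase expression data from each medium would offer weaker support.

In your present data, see whether the enzymes are abundant in both groups while control transcripts are low. Convert RNA and protein log ratios to separate z-scores, since iTRAQ shrinks differences.

Finally, harvest after more growth, preferably using starters maintained in exponential phase. Allow at least log2[(C − 1)/0.1] doublings to cut the control's excess to 10%. Eight would cover C = 16. Carryover predicts converging protein and RNA ratios.

Support for this explanation is indirect, and post-transcriptional regulation gains ground if the mismatch survives dilution, the enzymes turn over quickly, or the starter measurements fall short. If you submit now, describe transcript induction without a detectable protein change at 1.7 doublings, and give inherited protein as a possible reason.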